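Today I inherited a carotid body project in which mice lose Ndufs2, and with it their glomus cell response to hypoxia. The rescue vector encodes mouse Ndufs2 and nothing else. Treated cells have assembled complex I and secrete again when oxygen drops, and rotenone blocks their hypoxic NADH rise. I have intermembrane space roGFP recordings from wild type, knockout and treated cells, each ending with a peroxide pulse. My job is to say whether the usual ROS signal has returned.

The natural first move is to compare the intermembrane space responses across the three groups. That comparison can mislead when a different enzyme takes over from complex I. Yeast NDI1, for example, faces the matrix and can make ROS rise there during hypoxia while the intermembrane signal looks ordinary. Such a rescue would call for a matrix probe.

Our vector simply returns the missing mouse subunit. The cells have rebuilt their own complex I, and the rotenone result supports its carrying the response. There is no foreign enzyme to provide a new source of ROS, so the existing recordings suit the question.

I will subtract background, calculate R = F400/F484 and take each cell's ratio at the end of hypoxia minus its baseline ratio. I will also check that the trace recovers with oxygen and responds to the peroxide pulse. Then I will compare groups, keeping track of which cells came from which mouse. If treated cells show a reversible rise like wild type while knockouts change little, I will report that the usual signal is restored.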